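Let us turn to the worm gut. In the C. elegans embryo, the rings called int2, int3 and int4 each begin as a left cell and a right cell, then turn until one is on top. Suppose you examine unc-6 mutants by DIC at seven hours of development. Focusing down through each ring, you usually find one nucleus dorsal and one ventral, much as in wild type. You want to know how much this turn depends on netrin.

A nucleus can lie dorsally or ventrally while its cell remains on the left or right. Your observation therefore fits a ring that never moved. You would report a minor defect, when these mutants almost never rotate all three rings.

So you must see the edges of the cells. Label intestinal membranes in one colour and all membranes in another. Take confocal stacks at about 395 to 440 minutes, alongside matched wild type, and reslice across each ring. The ventral neurons give you one midline, and the hypodermis between the dorsal muscle quadrants gives you the other.

Now find the two boundaries where the partners meet. Are they still near those midlines? Then the ring has not rotated, wherever its nuclei are. Have both travelled the same way round, leaving one cell dorsal and one ventral? Then it has. One wandering edge does not count.

Finally, ask which way it went. Normal is clockwise from the anterior, but when int2 turns in these mutants, it usually goes backwards. To catch that, start before 340 minutes and follow the original right cell about every eight minutes.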